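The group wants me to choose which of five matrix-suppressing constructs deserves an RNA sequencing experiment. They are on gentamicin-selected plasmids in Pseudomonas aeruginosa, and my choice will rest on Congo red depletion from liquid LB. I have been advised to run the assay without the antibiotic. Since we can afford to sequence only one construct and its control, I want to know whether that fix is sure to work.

For precipitation caused by gentamicin, yes. The drug makes Congo red insoluble in LB, and the pelleted dye looks like binding, which could hide a good suppressor. My basis is what people see at the bench rather than a controlled comparison. Still, omission works whether the drug acts by itself or together with salts or pH. What it does not guarantee is that my cells will keep their plasmids, so I need to count those too.

I will maintain the five strains and the empty-vector control on 50 µg/mL gentamicin. For the assay, I will grow them in Lennox LB with 40 µg/mL Congo red, the required inducer and no gentamicin. I also need bacteria-free dye medium and a dye-free wild-type culture, both without the drug.

Everything will stand at 37°C for 3 days without shaking. I will then vortex and pipette each culture until it is uniform, set aside a sample for plating, spin the rest at 14,000 g for 5 minutes, and read the supernatant OD490.

First I subtract the identically processed wild-type blank from each reading. Then I subtract that adjusted value from the dye medium's reading, divide by the dye medium's reading, and multiply by 100. A lower percentage means less binding.

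The reserved samples go onto agar with and without gentamicin, and the ratio of colony counts tells me what fraction kept the marker. This matters for my choice, because a construct that has vanished from most cells could look inactive. For any strain with substantial loss, I will first try a shorter assay alongside its control, with an integrated copy as the other option, before ranking it.

The sequencing slot will go to the construct that most consistently lowers binding relative to the empty vector in gentamicin-free cultures that have kept the marker.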